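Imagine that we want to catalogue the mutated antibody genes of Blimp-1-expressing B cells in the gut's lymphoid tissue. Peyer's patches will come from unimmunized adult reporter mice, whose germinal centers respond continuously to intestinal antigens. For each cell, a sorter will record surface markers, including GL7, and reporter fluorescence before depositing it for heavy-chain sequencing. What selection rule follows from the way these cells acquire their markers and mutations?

Mutations persist in a cell's DNA, whereas surface staining reflects its present state. Assume that a germinal center cell loses GL7 as it raises Blimp-1 and becomes a plasma cell. This step is likely but unproven. It predicts mutated cells in three positions: GL7-positive dim, GL7-positive bright, and bright with little or no GL7.

Call their numbers A, B and C. A GL7 gate captures only (A + B) ÷ (A + B + C) of them, so the loss depends on C, which must be counted.

Cells can also express Blimp-1 without passing through a germinal center. Ignoring GL7 would therefore risk adding unmutated cells, which suggests using brightness to decide among those that lack it.

In Prdm1-GFP spleens on day 10 of a primary sheep red cell response, the bright cells with little or no GL7 are indeed mutated, while GL7-negative dim cells and conventional plasma cells mostly are not. The resulting rule is workable there, without demonstrated gains in yield or purity. Chronically stimulated patches may differ, so it needs checking:

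1. Gate B220-positive, IgD-low, CD95-positive cells, with no GL7 restriction, zone restriction or exclusion on CD138 alone.
2. Plot GL7 against the reporter, set detection using wild-type germinal center cells, and split dim from bright.
3. Provisionally retain A, B and C. Provisionally reject GL7-negative dim cells and B220-intermediate, CD138-positive plasma cells, and hold GL7-low dim cells apart.
4. Count all these fractions and index-sort a few dozen cells spanning them, directly into 10 μl of capture buffer per well.
5. Amplify heavy-chain variable regions. For in-frame sequences without premature stops, calculate 100 × germline mismatches ÷ bases assessed, using bases of quality 30 or more. Compare with follicular B cells and reporter-negative germinal center cells.
6. Should C contain unmutated cells, first try a tighter plasma cell boundary based on recorded B220, CD95 and CD138.

Build the catalogue from the fractions that prove mutated in the patches, including any that the spleen rule would reject.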